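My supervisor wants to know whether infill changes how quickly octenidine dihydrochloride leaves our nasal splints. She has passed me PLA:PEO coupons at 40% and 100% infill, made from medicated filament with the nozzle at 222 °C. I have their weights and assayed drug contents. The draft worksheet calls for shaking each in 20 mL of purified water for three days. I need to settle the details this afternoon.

That nozzle temperature bothers me. The salt may come out still antimicrobial yet hardly soluble in water, in which case both infills would read near zero even if most of their drug were releasable. I'll make 2 wt% Tween 20 the main medium. First I'll heat powder to mimic filament making and printing, then check that 20 mL at 37 °C dissolves at least three coupon loads of it, increasing the volume otherwise. Water stays as a check on this sparsely documented effect, and culture medium goes in because surfactant probably overestimates delivery.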